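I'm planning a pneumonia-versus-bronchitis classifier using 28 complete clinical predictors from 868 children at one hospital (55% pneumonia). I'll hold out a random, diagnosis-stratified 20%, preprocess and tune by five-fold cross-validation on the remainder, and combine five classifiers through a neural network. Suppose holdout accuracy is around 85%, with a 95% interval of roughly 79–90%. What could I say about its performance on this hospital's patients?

The number that sets your precision is the holdout size, about 174 children, of whom roughly 96 will have pneumonia and 78 bronchitis. At 85% accuracy, that means about 148 correct calls and a standard error of roughly 2.7 percentage points, which matches your interval.

Could a single split give you test patients who differ from the training patients? By chance they may be somewhat easier or harder to classify, but random allocation favours neither direction, and stratification holds the diagnostic mix steady. That luck of the draw is what the interval already describes. Systematic differences would need something like a split by ward or admission period, whereas both of your sets come at random from the same pool. Because preprocessing and tuning use only the other 694 children, the holdout also gives a fair test of the whole ensemble, including the neural network. Another split might move the estimate by a few points, but would be very unlikely to change the conclusion.

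You can say that the classifier correctly distinguishes pneumonia from bronchitis in about 85% of children like those in this hospital's cohort, with plausible values from 79% to 90%. Even the lower limit is well above the 55% you would get by calling every case pneumonia. Report it as internally validated accuracy, with sensitivity and specificity alongside so that clinicians can see how the errors divide.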